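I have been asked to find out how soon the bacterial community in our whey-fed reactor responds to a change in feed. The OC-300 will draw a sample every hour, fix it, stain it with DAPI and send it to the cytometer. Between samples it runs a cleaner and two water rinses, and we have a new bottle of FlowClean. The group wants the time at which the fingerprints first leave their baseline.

That time means little if my wash moves the fingerprints too. Neat or 10% FlowClean can do so, probably because leftover protease and detergent attack the next sample during incubation. Neat cleaner also removes cells little better than water. I will therefore wash the whole sample path with 1%, made from 5 mL FlowClean and 495 mL ultrapure water, and keep both rinses. About 1–4% of each sample will still carry over, so faint lingering populations need caution. Support for this recipe is narrow, so I will first check patterns against hand-stained aliquots.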